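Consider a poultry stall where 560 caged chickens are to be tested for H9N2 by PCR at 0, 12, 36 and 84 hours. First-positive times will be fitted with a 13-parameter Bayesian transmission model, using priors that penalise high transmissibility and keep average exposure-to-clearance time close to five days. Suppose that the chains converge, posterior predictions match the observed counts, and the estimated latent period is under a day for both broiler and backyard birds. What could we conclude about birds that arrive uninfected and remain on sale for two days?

We could conclude that two days is long enough for birds of either type to catch H9N2 at the stall and begin shedding before they are sold. With a latent period under a day, a bird infected during its first day would typically be infectious by the end of its second, so it could contribute to transmission within the market. The proportion that do so depends on the fitted infection rate.

Might the priors have produced the short latency? Time to first positivity includes both waiting for infection and the latent period, so penalising high transmissibility could lengthen the first and shorten the second. However, the data constrain their sum. Tests at 12 and 36 hours show directly how quickly initially negative birds turn positive, and the model reproduces those counts. Trading one interval against the other could shift the estimate by some hours, but would leave that observed timing intact. The five-day prior mainly constrains how long shedding lasts.

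Selling birds sooner should therefore reduce their opportunity to infect later arrivals.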